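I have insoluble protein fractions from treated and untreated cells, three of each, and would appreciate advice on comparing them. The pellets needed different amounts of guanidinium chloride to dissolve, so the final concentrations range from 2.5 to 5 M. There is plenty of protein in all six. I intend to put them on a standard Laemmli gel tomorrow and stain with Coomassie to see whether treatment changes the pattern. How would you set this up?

Loading them as they stand could make salt differences look like a treatment effect. Guanidinium disturbs stacking and throws SDS out of solution, and the resulting white wells might also persuade you to discard a usable gel. You can normally get around both problems without desalting.

Start by making every fraction 3 M. With V as its volume and C as its molarity, a stronger fraction takes V(C/3 − 1) of water and a weaker one takes V(3 − C)/5 of 8 M stock. Recalculate protein concentrations afterward. Add 5 µL of 5× Laemmli buffer per 20 µL, boil, and load matched amounts straight away.

Keep the gel at 80 V until the wells contain precipitate and the dye has moved into the stacker. Wait for both, or you may rinse away protein. Then switch off, wash out the wells, refill the gel compartment with fresh running buffer, and run to the end.

Recovery has not been established, so compare patterns without claiming absolute amounts. If smaller loading volumes still give crooked lanes, use ethanol precipitation.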